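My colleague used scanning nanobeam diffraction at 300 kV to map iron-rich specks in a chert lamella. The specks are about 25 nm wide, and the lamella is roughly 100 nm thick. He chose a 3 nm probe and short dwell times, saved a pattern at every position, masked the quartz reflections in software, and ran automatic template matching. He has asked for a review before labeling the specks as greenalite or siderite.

The maps should be reacquired. Even a narrow probe crosses quartz above or below each speck, and masking leaves double-diffraction spots at sums and differences of the two lattices' reciprocal vectors. Exploit quartz's faster amorphization by illuminating each region with a broad beam, checking periodically, until the quartz reflections dissolve into a halo while the speck's remain sharp. Then rescan. Safe doses are unmeasured, so practice on an expendable speck. Match only reflections that kept their positions, and require the roughly 23 Å superlattice alongside the 7.2 Å basal spacing for any greenalite label.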